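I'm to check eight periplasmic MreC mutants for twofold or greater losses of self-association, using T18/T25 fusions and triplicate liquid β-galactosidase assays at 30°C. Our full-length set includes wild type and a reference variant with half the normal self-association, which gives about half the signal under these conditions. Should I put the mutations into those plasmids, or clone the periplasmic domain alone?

I'll be clearing mutants whose reporter output looks normal, and that is risky wherever a system has capacity to spare. Yeast with a transport defect can still fill their peroxisomes, because they have far more carrier protein than they need. Full-length MreC can conceal defects too, possibly because anchoring concentrates the fusions until the reporter saturates. The answer then is to express the anchorless domain in the cytoplasm.

For that to mislead me, though, the signal would have to stay flat as association fell. Our reference variant shows that it drops, in these constructs and conditions, at just the size of loss I'm asked to find.

I'll use the full-length plasmids, put each mutation into both fusions, and assay them beside wild type and the reference as usual.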